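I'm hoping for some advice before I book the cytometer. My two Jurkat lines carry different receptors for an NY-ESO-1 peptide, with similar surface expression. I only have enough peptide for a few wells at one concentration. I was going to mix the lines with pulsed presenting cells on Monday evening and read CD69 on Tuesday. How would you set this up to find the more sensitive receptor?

Start on Monday morning and stain four hours later. With just one concentration, you depend on catching the cells before CD69 tops out. By Tuesday, the less sensitive line could have closed the gap completely.

Stop both lines together, then compare how many cells express CD69 and how brightly. This gives you a ranking, though no fold difference. The evidence for exactly four hours is slim, so save wells for two and six hours to confirm that the signal is still growing. Should the lines tie, consult the earlier wells before calling them equivalent.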